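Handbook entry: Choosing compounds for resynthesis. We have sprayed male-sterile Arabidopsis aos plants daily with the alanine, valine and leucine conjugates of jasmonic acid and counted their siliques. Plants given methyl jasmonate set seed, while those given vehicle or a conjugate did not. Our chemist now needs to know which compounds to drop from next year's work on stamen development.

The only positive control is volatile methyl jasmonate, which cannot show that conjugates reach anthers inside closed buds.

1. Drop nothing yet. Even the active hormone, jasmonoyl-isoleucine (JA-Ile), essentially fails as a spray.
2. Spray JA-Ile identically to check this locally, because the published evidence is thin.
3. If it fails, try application inside buds, an unproven but reasonable alternative. Judge by seed set, since compounds detected in whole flowers may have missed the anthers.
4. Retest and shortlist only once JA-Ile rescues reproducibly, because until then failure says nothing about activity.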